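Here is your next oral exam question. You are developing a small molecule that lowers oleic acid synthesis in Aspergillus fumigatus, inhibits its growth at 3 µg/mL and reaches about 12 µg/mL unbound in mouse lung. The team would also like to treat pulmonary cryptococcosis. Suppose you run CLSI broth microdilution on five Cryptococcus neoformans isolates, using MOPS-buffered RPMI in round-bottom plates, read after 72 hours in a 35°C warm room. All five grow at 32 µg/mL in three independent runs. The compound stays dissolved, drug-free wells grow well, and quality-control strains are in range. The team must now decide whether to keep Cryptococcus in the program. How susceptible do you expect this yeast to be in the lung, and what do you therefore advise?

Growth at 32 µg/mL, against 12 µg/mL unbound in lung, looks like a clear gap. Five isolates and three runs make chance an unlikely explanation. The compound stayed dissolved, the controls behaved, and healthy drug-free wells show that 72 hours was long enough. I believe the result for those conditions.

Could the medium have rescued the yeast? External oleate can bypass a block in its synthesis, but plain RPMI supplies essentially none. The two degrees between the warm room and the body also seem too little to close the gap.

The atmosphere is a larger difference. MOPS lets plates hold their pH in room air, which is convenient for standardized testing and assumes that carbon dioxide has little bearing on drug response. A warm room has roughly 0.04%, whereas the lung has about 5%. For Cryptococcus, that level is a substantial stress, and coping with it involves adjusting membrane lipids. Your compound restricts a principal ingredient of those lipids. Partial inhibition could therefore be tolerable in air and stop growth in the host, and repeating the same assay would never reveal it.

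There are arguments the other way. The cryptococcal target may bind the compound poorly, or efflux may keep it out. Extra bicarbonate also feeds fatty acid synthesis, although that wouldn't relieve a block at desaturation. Lung lipids could provide some rescue, but that is a later question for both fungi. None of this makes the air result a dependable measure of lung susceptibility.

I expect the yeast to be more susceptible at lung carbon dioxide levels than these plates suggest, so keep it in the program for one deciding experiment. Retest the five isolates in air and 5% carbon dioxide side by side, with medium pH matched and growth scored against drug-free wells in each atmosphere. Continue only if the MIC falls below 12 µg/mL. I am moderately confident of the direction, but reaching that threshold is no better than an even bet.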